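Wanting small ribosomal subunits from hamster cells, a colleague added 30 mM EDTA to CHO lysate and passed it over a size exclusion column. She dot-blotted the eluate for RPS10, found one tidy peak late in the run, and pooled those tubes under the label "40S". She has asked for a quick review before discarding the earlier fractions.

Keep the earlier tubes, because they probably contain the subunits. In human lysate, this EDTA dose appears to remove practically all RPS10 from the small subunit. The released protein elutes late, while the loosened subunits emerge slightly earlier than native ones. Switching to RPLP0 for orientation is also unsafe, as some of it leaves the large subunit.

Run RNA from the pool and the remaining fractions on a gel, and assign subunits by 18S and 28S rRNA. Hamster ribosomes may behave differently, but a pool lacking 18S cannot be labelled "40S".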